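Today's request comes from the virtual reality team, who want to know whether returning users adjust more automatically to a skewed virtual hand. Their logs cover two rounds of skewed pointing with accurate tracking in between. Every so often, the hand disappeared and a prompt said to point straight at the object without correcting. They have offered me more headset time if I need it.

I'll need that headset time. Returning users remember where to aim, and any correction they fail to switch off at the prompt will look automatic, even if recalibration has shrunk.

I'll fix the virtual hand's path 15° off target in both rounds, explain this, and have users ignore it and point straight. A closing block without feedback will check each round's aftereffect. Since the accurate tracking used for washout also suppresses adaptation, weaker relearning must be compared with newcomers given just as much accurate tracking.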